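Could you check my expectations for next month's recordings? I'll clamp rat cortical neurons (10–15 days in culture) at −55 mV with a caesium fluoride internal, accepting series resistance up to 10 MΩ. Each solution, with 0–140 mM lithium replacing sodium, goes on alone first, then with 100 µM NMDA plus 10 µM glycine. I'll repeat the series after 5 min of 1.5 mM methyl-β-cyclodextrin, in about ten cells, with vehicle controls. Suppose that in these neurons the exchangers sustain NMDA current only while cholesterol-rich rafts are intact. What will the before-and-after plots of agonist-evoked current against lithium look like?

I am measuring total clamp current, so I first wonder whether cyclodextrin-induced leak could distort the comparison. Applying each solution alone supplies its own baseline, which removes steady leak. Even an extra 100 pA across 10 MΩ adds only 1 mV of error, so this mild treatment would have to destabilise recordings to matter.

Could fluoride hide the effect by binding calcium? It lowers bulk calcium, but need not suppress the brief local elevations at open channels, so I would not expect it to abolish the assumed coupling.

Lithium also carries NMDA current less well than sodium. That can produce a downward slope without exchangers, but should do so in both rounds, whereas lost coupling changes the slope.

I therefore expect baseline-subtracted steady-state current magnitude to fall progressively with lithium before treatment. Afterwards, the plot should start lower in full sodium and be distinctly flatter, approaching the first curve near 140 mM lithium, where exchange is already inhibited. Some residual decline is likely, and any direct effect of cholesterol loss would lower the second curve further. Vehicle curves should roughly overlap. I would plot both absolute currents and values normalised to each round's lithium-free response.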